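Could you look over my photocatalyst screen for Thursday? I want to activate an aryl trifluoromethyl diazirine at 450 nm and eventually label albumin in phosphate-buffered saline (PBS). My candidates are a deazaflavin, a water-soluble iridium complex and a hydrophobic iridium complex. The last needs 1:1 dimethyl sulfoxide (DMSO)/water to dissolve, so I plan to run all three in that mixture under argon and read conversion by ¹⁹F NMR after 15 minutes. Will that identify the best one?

Move the deazaflavin and the water-soluble iridium complex into PBS. With this type of diazirine, one deazaflavin finishes in about 5 minutes in PBS but falls slightly short after 15 in 1:1 DMSO/water. If yours behaves likewise, your screen would undersell it.

For each vial, combine 1 mL of PBS at pH 7.4 with 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst, both in DMSO. The resulting 2% DMSO still lets that deazaflavin finish. Seal, sparge with argon for 10 minutes, and illuminate with a 30 W, 450 nm LED for 1, 2, 5 or 15 minutes. The early points separate catalysts that would tie at the end. Quantify the remaining diazirine against an internal standard, relative to a dark control.

You can run the hydrophobic complex separately in DMSO/water, but leave that number out of your aqueous ranking.

Finally, compare the two buffer candidates on albumin, since equal conversion can give unequal labelling. Take forward whichever labels it better in PBS.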